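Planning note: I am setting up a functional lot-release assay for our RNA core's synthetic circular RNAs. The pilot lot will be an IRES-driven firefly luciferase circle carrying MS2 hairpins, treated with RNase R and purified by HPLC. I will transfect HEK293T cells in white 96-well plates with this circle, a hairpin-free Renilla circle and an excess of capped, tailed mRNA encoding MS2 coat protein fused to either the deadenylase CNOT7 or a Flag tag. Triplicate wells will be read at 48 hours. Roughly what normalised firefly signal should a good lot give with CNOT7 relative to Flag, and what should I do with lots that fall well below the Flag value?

We might start by predicting a ratio near one, since CNOT7 shortens poly(A) tails and a circle has no end to attack. A low ratio would then indicate linear contamination. For that to work, tethered CNOT7 must act only as a nuclease, and linear contaminants must supply much of the light.

The second condition looks doubtful. RNase R and HPLC should remove most linear precursor, and the nicked circles that remain lack a cap and tail, are short-lived and may be broken within the coding sequence. They should contribute little at 48 hours, so even a badly nicked lot could give a normal ratio from its surviving circles.

Now we follow CNOT7 onto a perfectly intact circle. It binds CNOT1 and so recruits the rest of CCR4-NOT, which engages translational repressors such as DDX6 and 4E-T. That repression does not require a tail to be removed. Some IRESs may escape it, depending on which initiation factors they use, but we cannot assume ours does. With effector in excess, a flawless lot could therefore read well below Flag. Renilla will correct for delivery and general toxicity, but it has no hairpins and cannot cancel a tethering effect. The effector mRNA will fade over two days, but any early repression may still show in the endpoint signal.

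We thus have no defensible expected ratio: substantial repression is plausible, and its size depends on the construct. Rejecting low lots risks discarding good material, while passing those near one could admit damaged material. We should drop the CNOT7 ratio as a release criterion and neither fail nor repurify lots because of it. Instead, we should release on firefly/Renilla output without tethering, relative to a reference lot, with circularity measured directly on a denaturing gel that resolves intact from nicked RNA.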